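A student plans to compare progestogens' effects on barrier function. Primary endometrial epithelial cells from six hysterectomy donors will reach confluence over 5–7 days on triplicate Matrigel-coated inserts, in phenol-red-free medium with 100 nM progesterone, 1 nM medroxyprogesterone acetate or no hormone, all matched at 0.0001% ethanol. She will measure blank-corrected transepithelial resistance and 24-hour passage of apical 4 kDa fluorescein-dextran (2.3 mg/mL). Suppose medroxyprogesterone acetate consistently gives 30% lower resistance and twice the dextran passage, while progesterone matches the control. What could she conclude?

Lower resistance and greater dextran passage are complementary evidence, since one reflects ion conductance and the other the movement of a much larger solute. Matched vehicle, blank correction and consistency across donors make a solvent or insert artefact unlikely.

Cell death could move both measurements in these directions, and a small denuded area can cause appreciable leakage. However, 1 nM medroxyprogesterone acetate is a clinically relevant, receptor-level concentration, thousands of times below those usually associated with nonspecific steroid toxicity, and the ethanol is negligible. Cultures that grow to confluence in the drug and retain 70% of control resistance are unlikely to be substantially poisoned. A viability stain would document this, and any subtle hormone-driven change in cell turnover would still be a real effect on the barrier.

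Because exposure spans the growth period, the drug might also slow barrier maturation rather than loosen established junctions. With all groups measured at confluence, gross differences in coverage are unlikely, so this affects the mechanism proposed more than the finding itself.

She could conclude that endometrial epithelial monolayers grown in 1 nM medroxyprogesterone acetate form a weaker barrier, with increased permeability most likely through the paracellular route, whereas 100 nM progesterone has no detectable effect under the same conditions. The two progestogens therefore differ at these concentrations in this model. The result would not by itself identify the receptor or junctional proteins involved, or establish the same effect in women using the drug.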